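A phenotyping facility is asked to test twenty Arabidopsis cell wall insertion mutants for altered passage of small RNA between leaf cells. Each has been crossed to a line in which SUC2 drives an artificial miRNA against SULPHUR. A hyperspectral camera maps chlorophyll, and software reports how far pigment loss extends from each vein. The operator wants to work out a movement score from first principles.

Most people would start with halo width. However, that width combines local spread with phloem delivery, fed mostly through primary plasmodesmata. Even precise imaging can therefore miss faulty secondary channels.

To make those channels essential, cross the mutants to an epidermal ATML1 reporter. Mesophyll pigment loss now requires passage through them, so score partial chlorophyll recovery across the blade, ideally with epidermal silencing preserved.

Recovery could also reflect reduced supply. Dividing mesophyll miRNA by epidermal miRNA roughly cancels supply, so a quotient below the parent's suggests restricted movement even when abundance has fallen.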